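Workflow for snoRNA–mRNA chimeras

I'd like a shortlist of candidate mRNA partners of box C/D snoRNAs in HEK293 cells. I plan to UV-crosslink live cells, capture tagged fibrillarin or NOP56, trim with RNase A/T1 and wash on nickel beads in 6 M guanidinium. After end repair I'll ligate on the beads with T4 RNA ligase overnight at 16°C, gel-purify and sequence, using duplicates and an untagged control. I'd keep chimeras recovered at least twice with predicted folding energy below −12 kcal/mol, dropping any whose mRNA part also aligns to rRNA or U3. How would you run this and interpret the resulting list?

Overnight ligation could join RNAs that met only after lysis. Guanidinium washing and immobilisation should remove most free RNA, though, so this should add background without dominating. The untagged control won't measure it fully, but mixing in yeast lysate before capture would estimate it through cross-species chimeras.

Misassignment also matters, because abundant rRNA and U3 fragments can masquerade as mRNA. Your filter handles the main sources. Since most snoRNAs lie within introns, also remove reads that align contiguously to a host gene or whose supposed mRNA arm is another snoRNA.

Finally, chance pairings can reach −12 kcal/mol, and PCR can turn one molecule into two reads. Use molecular barcodes to count independent ligations, and compare energies with shuffled pairs.

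I would run the workflow as planned, since it suits a candidate shortlist. Rank pairs by recovery in both replicates, absence from the control, support with both proteins and pairing to the guide region upstream of box D or D′. Expect rRNA to dominate and mRNA chimeras to be a small minority. Treat these as candidate contacts, and test methylation or regulation separately by snoRNA depletion and site-specific assays.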